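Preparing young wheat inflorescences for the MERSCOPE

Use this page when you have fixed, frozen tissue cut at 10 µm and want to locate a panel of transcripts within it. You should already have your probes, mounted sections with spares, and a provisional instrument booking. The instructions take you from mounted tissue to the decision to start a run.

The customary practice is to clear until tissue turns transparent, but usable wheat may never do so, probably because its cell walls persist. Base your decision on fluorescence.

1. Capture a 10× DAPI-channel image before hybridization and note the settings, so that you have an autofluorescence baseline.
2. Photobleach for 3–8 hours in 70% ethanol, then repeat the image. Favor longer bleaching for bright samples, because background masks transcripts.
3. Hybridize, embed, and clear with proteinase K for one day at 47 °C. Stop on time, since this enzyme cannot digest cellulose.
4. Store in enzyme-free clearing buffer at 37 °C for one to four days to meet your booking.
5. Inspect autofluorescence on the run day, before dye adds its own signal. Bleach for 3 more hours if it is strong.
6. Stain with DAPI and PolyT, and verify both. Load if background has decreased and nuclei show clearly, however visible the section remains.

These timings have not been optimized, and no brightness limit is established, so calibrate your images against decoded runs. Pilot thicker, lignified or heavily pigmented material separately.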